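When does a sample stop changing? For a nematode being slowly digested to release its RNA, death is not enough. The RNA fragments, probably because nucleases remain active, whereas immediate milling in denaturing buffer keeps it whole.

Nor is chilling enough for mouse blood. Over two hours on ice, arginine can collapse as ornithine accumulates, probably through continuing enzyme action. Both cases call for halting the reactions at the outset.

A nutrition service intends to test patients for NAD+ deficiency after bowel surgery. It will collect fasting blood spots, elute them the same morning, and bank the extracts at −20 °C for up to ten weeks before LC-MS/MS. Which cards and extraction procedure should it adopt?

Banking gives any surviving activity weeks to convert one constituent into another. The extract corresponds to the waiting blood, and NAD+ turns out to be both loser and gainer. It is lost on cards, like arginine, but accumulates in water eluates, like ornithine, probably through enzymes. The gain can be about 1.5- to 2.7-fold even when frozen, so a high result cannot exclude deficiency, and patients could go untreated.

The worm's remedy, early denaturation, transfers best. Choose guanidinium-coated cards and elute promptly in water with labelled standard. With other cards, add 200 µL of acetonitrile per 100 µL of eluate, giving 67%, before freezing. Verify that ten-week values are 85–115% of initial ones, including in low-NAD+ donors.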